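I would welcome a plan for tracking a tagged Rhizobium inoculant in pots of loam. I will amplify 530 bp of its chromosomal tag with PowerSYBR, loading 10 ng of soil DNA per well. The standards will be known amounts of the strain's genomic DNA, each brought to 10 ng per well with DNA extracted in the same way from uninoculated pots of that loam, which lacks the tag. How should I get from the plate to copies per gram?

Run the standards you describe and read your samples directly from their curve. Long-amplicon PowerSYBR assays overestimate DNA-rich samples when the standards contain very little total DNA, as plasmid diluted in water does, because those wells amplify less efficiently. Every one of your standards contains 10 ng of DNA in the same loam background as your samples. The difference that causes the problem is absent, however background DNA exerts its effect, and you have no need to add carrier.

1. Calculate the tag copies in your genomic stock. Divide its mass in grams by the genome length in base pairs times 660, multiply by 6.022 × 10^23, and multiply by the number of tags per genome.

2. Prepare five or six tenfold levels spanning the counts you expect, making each up to 10 ng per well with the uninoculated loam DNA as planned.

3. Adjust the pot extracts to deliver 10 ng in the same template volume, and record each dilution factor.

4. Make one ordinary master mix of PowerSYBR, primers and water. Load standards, samples and no-template controls in triplicate, and run your usual cycling program and melt curve.

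5. Use one threshold across the plate and fit Cq = a + b × log10(copies) to the standards. Apply your normal acceptance criteria for slope, linearity, blanks and melt peaks.

6. Convert each sample's mean Cq to copies per well with 10^((Cq − a)/b).

7. Multiply by the dilution factor and by the total extract volume divided by the template volume. Then divide by the dry mass of loam extracted.

Average the technical replicates within each pot, and treat pots as the independent units when comparing sampling dates. Go ahead with your existing mix and standards, and report the result as tag copies per gram of dry loam.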